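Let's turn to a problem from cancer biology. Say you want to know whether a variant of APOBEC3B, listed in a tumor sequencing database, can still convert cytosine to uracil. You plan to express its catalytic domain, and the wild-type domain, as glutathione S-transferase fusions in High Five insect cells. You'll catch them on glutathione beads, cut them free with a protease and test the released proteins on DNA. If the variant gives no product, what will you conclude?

At that point, you can conclude only that the released sample did nothing. Here is why I'm being fussy. A relative, APOBEC3H haplotype I, made with the same tag in Sf9 cells, edits DNA while it sits on glutathione beads. Elute it, and you detect no activity. We can't assume that this carries over to APOBEC3B, to your cells or to protease release. But if it does, you could report a loss of function for a variant that works.

So divide each fresh batch of washed beads in two, and release the protein from just one portion. Don't leave the rest for next week, because bound APOBEC3H haplotype I runs down even at 4°C. Put both portions on a stained gel and match the enzyme amounts. If hardly anything came off, improve recovery before going further.

Next, get both into the same buffer, so that buffer differences can't fool you. Use 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM zinc chloride and 5 mM DTT, with the beads as a 50% slurry. These are the APOBEC3H conditions, borrowed as a first attempt.

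Your substrate is fluorescent single-stranded DNA with just one cytosine, right after a thymine. Add 2 µL of a 1 µM stock to 18 µL of each sample, giving 100 nM, and incubate them side by side for two hours at 37°C. Then add uracil DNA glycosylase, follow with mild alkali, and run a denaturing gel. Edited strands break, so you're looking for a shorter band.

You need two controls. Beads carrying a catalytically inactive mutant tell you whether a contaminant is responsible, and DNA made with uracil tells you whether detection works.

Now read the gel. If both portions are blank, examine your buffer, preparation and detection before blaming the variant. If the released proteins work, use them under those conditions. If activity appears only on beads, compare variant and wild type on fresh beads.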